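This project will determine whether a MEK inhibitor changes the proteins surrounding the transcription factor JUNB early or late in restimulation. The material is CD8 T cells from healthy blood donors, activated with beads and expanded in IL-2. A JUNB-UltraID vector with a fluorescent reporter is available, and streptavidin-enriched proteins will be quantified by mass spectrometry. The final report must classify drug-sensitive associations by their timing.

**Labeling requirement.** A drug effect can be estimated only where the bait labels above background. The customary 10 minutes with 50 µM biotin may produce no signal in expanded primary T cells, making treated and untreated samples look falsely alike. We will therefore plan on 500 µM for about 2 hours per window. A 16-hour incubation at 500 µM will be the starting condition for establishing detection, but would pool early and late neighbors in the main experiment.

**Preparation.** We will verify the vector in a cell line using the customary pulse. T cells will be transduced to about 20%, sorted and checked for expression. They will remain in ordinary biotin-containing medium, since deprivation can provoke stress and inflammatory responses. Extra biotin will come from an aqueous stock.

**Pilot.** These settings have limited support, and the minimum time is unknown. We will test both 50 and 500 µM for both 2 and 16 hours at 37°C. JUNB-UltraID, GFP-UltraID and untransduced cultures will be matched for activation, each with a no-addition counterpart. We will adopt the smallest exposure giving clear biotin-dependent signal and a band pattern unlike that of GFP, provided viability, CD69 and cytokine output are unaffected. If only overnight labeling passes, we will withhold conclusions about timing.

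**Collection.** Separate drug and vehicle cultures, with their controls, will receive biotin during hours 0 to 2, 2 to 4 or 4 to 6 of restimulation. Cells will be washed extensively before lysis to protect bead capacity, and a portion of each lysate will be measured without enrichment.

**Inference.** After confirming recovery of known partners, we will compare JUNB-over-GFP enrichment between drug and vehicle within each donor and window. Changes mirrored in total lysate will be flagged as possible abundance effects. An association will be classified as early or late only if an independent repeat agrees.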